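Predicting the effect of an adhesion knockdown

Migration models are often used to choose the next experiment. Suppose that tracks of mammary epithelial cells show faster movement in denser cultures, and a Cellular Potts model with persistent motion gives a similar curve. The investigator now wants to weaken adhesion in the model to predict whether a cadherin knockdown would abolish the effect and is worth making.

The prediction is meaningful only if the simulated cells remain whole. Propelled Potts cells can disintegrate and pass through their neighbours, inflating speed in crowds, and changing adhesion may merely alter that breakage. First count connected pieces per cell at each density. Then repeat the series with a connectivity constraint as the only change, confirming that isolated cells still migrate realistically. The trend can reverse, and speed rising without persistence is especially suspect. An increase that vanishes with fragmentation should be treated as an artefact. Simulate the knockdown only if the increase survives.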